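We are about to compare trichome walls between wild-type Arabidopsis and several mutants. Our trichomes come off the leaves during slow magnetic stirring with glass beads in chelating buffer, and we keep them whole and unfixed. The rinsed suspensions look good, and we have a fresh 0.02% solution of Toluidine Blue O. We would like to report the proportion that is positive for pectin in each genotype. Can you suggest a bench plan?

Leave the trichomes in the dye for about 60 minutes. The few minutes used for sections suit vortexed trichomes, but they can miss most positives in a stirred preparation, probably because undamaged cells admit dye slowly.

Agitate all genotypes identically. Add 20 µL of your dye to 20 µL of suspension, cap the tube, and incubate it at room temperature away from light. Mount in water and sort whole trichomes by brightfield into pink-purple, blue-green, mixed and faint/unstained classes. Pink-purple marks acidic pectin. Use every trichome examined as the denominator, since leaving out pale ones may select for damage.

An hour is a starting point from qualitative observations. Before the main run, sample the wild type and a few contrasting mutants at 5, 30, 60 and 120 minutes, with vortexed material as a dye control. Settle on one time at which all have stopped gaining stained cells. If many stay pale, extend the incubation and check with Ruthenium Red before you suspect the genotype or the buffer.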